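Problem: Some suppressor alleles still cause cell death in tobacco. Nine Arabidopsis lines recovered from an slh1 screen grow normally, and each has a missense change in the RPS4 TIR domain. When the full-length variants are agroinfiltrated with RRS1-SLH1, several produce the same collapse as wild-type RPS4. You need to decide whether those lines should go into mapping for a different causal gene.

A TIR domain with a real signaling defect can still support death within an overexpressed receptor pair. High expression may compensate, or the complex may signal differently from the isolated domain. Trying more effectors is unlikely to settle the matter.

To resolve it, put every substitution into RPS4 residues 1–250 with a C-terminal GFP tag. Express each fragment in Nicotiana tabacum with no partner or effector. Infiltrate the wild-type fragment and GFP alone on the same leaf, and score after about three days. Complete the full-length tests with a separate mixture containing RRS1 and AvrRps4, and blot both formats before the tissue collapses.

A reproducible drop in death in either format counts as impairment, provided the protein accumulates normally. When only the fragment fails, record a TIR signaling defect that the full-length assay misses. Treat a change as a possible passenger only when both formats remain active.

It is not established whether the fragment also flags harmless changes. Include a known neutral variant if you have one, and check fragment-only failures and possible passengers by crosses before mapping.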